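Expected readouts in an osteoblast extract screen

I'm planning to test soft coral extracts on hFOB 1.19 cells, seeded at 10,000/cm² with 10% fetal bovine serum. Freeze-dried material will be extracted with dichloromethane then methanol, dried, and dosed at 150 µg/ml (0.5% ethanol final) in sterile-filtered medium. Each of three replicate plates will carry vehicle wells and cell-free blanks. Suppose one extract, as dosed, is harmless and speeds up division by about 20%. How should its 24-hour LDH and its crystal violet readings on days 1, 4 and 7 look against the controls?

Following the extract into the well, some greasy material may precipitate or stay on the filter, so 150 µg/ml is a nominal dose. Your supposed effect is for the extract as dosed, though, so that loss doesn't alter the prediction. The ethanol does reach the cells, but 0.5% is generally tolerated, some evaporates, and the vehicle wells receive the same amount. It would have to injure cells substantially to mask the effect, which is unlikely.

LDH passes from damaged cells into medium that already contains serum LDH and possibly extract pigment. Cell-free blanks with matching medium and extract remove those contributions. Crystal violet follows the attached cells left after washing, so the main limit there is available surface. Assuming a rough 36–48-hour doubling time at the permissive temperature of about 34 °C, controls would reach 40,000–60,000 cells/cm² by day 4 and be around confluence by day 7. Crowding could compress the late difference, but should leave the earlier one visible.

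I would expect 24-hour LDH to be about the same as vehicle and far below a full-lysis control, since a few percent more healthy cells release very little extra enzyme. Crystal violet should be barely higher on day 1, by roughly 5–10% and possibly within noise, then clearly higher on day 4, by roughly 30–45% as the faster division compounds. On day 7 it should still be at or above vehicle, with a wider gap if room remains and a narrower one if the wells have filled. Check confluence before staining, because convergence then would not contradict faster division.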